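Dear Student,

An immunologist who finds CD115 on a cell from the mouse abdomen will naturally call it a macrophage. Yet apparent dendritic cells there display it as well, so the macrophage total gains what the dendritic total loses, unless another stain separates them.

A touch physiologist may equally trust Atoh1-CreERT2, which labels Merkel cells in skin. In the mouth it can mostly label other cells that also respond to pressure, yielding real signals with the wrong attribution. In each case, an unsuspected population answers to the same name.

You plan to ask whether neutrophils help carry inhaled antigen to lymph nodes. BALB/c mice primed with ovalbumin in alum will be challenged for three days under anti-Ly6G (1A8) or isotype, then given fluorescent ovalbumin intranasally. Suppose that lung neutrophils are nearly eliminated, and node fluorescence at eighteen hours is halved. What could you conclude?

Showing that the intended cells were hit says nothing about who else was. Ly6G stands where CD115 and the driver stood, eosinophils are the possible extra population, and node fluorescence is your real but ambiguous signal. Saying that neutrophils account for half the transport could exaggerate their share.

Alum-primed lungs can hold many Ly6G-positive eosinophils, which fall under 1A8, probably because it targets them too. So write only that anti-Ly6G reduced transport. Then obtain absolute eosinophil counts, using CD11b, Siglec-F, low CD11c and high side scatter. Preserved eosinophils would support your interpretation. If they fall, an extra stain won't suffice as it does in the abdomen, and you need anti-CCR3 with its own isotype. Should that also reduce transport, give 1A8 to eosinophil-deficient mice to look for a separate neutrophil role.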